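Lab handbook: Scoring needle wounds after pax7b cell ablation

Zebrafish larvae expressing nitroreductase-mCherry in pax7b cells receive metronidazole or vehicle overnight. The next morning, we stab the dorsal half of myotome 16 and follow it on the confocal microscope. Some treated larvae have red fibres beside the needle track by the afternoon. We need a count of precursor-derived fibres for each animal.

1. Image before stabbing, hours afterwards, and daily for three days at constant settings, because one image cannot show where label came from.
2. Exclude and report wound fibres that redden within hours and fade. They probably absorbed mCherry from dying cells without any fusion, and counting them understates the effect of ablation. Uptake remains unproven, so check that they occur only in treated, wounded myotomes.
3. Set aside fibres that were already red, since their label predates injury.
4. Count only lasting label gained from about one to two days, when vehicle larvae show repair.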